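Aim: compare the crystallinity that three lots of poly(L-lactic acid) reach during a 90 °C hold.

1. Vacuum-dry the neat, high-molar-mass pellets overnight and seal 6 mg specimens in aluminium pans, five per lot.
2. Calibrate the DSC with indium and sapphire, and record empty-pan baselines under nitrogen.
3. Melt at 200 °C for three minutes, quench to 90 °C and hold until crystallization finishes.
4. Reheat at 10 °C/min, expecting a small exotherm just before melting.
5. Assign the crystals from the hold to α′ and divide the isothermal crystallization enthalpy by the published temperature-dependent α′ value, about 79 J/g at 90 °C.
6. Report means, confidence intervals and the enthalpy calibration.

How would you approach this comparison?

The calorimeter records heat flow, so we need to ask whether the heat released during the hold belongs to crystallization and whether we are dividing it by the right number.

Could something else contribute? Drying and nitrogen limit evaporation, hydrolysis and oxidation, and neat polymer has no additives with transitions of their own. Three minutes at 200 °C should erase the previous crystals with little degradation. The switch from cooling to holding produces an instrumental transient, and any crystallization before it settles would be missed. However, unnucleated, high-molar-mass PLLA generally crystallizes over minutes or longer at 90 °C, so little should be lost there. Holding until the signal levels off gives us a baseline for the integration, and a lot that did not crystallize would simply give no exothermic peak.

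Next comes the crystal form. At 90 °C we expect the disordered α′ form, with the more ordered α form becoming important above roughly 100 to 110 °C. The small exotherm just before melting fits α′ reorganizing into α. That reorganization would complicate a crystallinity taken from the melting peak, but we use the isothermal heat, which is recorded before any reheating.

Finally, 79 J/g may look low beside the familiar 93 J/g or higher values. However, α′ releases less heat than α, and the enthalpy difference between melt and crystal shrinks as temperature falls. A value for α′ at 90 °C therefore matches both the crystals and the temperature of our measurement. Any error in it would scale all three lots equally and leave their ranking intact. Differences in molar mass or D-lactide content could alter the crystallinity reached, but that is part of what we want to compare.

I would go ahead as planned. I am confident in the comparison between lots, with the modest remaining risk lying in the absolute percentages, which depend on the reference enthalpy we are already reporting.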